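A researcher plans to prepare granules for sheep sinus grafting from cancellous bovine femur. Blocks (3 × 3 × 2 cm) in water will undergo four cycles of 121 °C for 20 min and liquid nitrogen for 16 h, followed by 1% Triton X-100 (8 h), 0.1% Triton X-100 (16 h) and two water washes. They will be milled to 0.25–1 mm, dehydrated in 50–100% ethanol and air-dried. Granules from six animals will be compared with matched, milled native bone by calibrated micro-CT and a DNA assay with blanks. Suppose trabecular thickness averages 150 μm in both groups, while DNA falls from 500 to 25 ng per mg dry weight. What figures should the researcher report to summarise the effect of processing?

Let's start with whether the processing could wreck the structure. Autoclaving denatures collagen and freezing can crack bone, but the mineral that defines trabecular shape largely survives these steps, as it does detergent and ethanol. Appreciable erosion or collapse should shift the calibrated thickness, and we have 150 μm in both groups. Because both were milled, we are comparing like with like. This supports preserved thickness within the granules, although it does not measure strength or the connectivity of the original block.

Now we take the DNA. The fall is 500 minus 25, or 475 ng/mg, and 475 divided by 500 is 95%. Processing also removes fat and marrow, so the denominator changes. If, for illustration, half the dry mass were lost, total DNA removal would be 97.5%. That leaves our conclusion intact, and content per milligram is what matters for the implanted material. Heated, fragmented DNA can also read low in double-strand dye assays, so we should name the method. Even a twofold under-reading would still leave a 90% reduction.

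We should report mean trabecular thickness as 150 μm in both groups, a difference of 0 μm or 0%, and measured DNA as falling from 500 to 25 ng per mg dry weight, a 95% or twentyfold reduction with 5% remaining. We would attach confidence intervals from the six matched pairs. The measured residue is half the commonly used 50 ng/mg benchmark, so processing greatly reduced DNA content while preserving mean trabecular thickness.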